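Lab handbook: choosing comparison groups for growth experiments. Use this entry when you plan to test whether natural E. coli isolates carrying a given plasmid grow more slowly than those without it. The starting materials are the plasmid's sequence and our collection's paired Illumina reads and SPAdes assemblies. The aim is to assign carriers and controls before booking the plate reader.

1. Accept assembly hits, but leave other isolates unassigned. SPAdes can drop an entire E. coli plasmid from contigs and graph despite sufficient reads, putting carriers among your controls.
2. Remove adapters, trim at Phred 20 and run default plasmidSPAdes on their paired reads. This recovers about half of dropped plasmids.
3. Align bins to the target with QUAST. Assign carriers at F1 of at least 0.95, which demands both completeness and purity.
4. Map the remaining isolates' reads, because failed reconstruction is inconclusive. Choose controls with good chromosomal depth and no coverage of plasmid-specific regions.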